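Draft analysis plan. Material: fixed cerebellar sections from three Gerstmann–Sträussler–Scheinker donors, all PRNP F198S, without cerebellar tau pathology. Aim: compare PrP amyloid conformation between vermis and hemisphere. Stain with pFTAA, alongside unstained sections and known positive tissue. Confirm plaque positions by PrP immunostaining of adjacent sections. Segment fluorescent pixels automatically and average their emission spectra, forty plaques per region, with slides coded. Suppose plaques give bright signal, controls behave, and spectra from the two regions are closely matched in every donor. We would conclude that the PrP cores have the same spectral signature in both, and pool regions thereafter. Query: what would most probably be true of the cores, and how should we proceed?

Tau could contribute pFTAA signal in F198S disease, but you've excluded it here. Unstained sections address autofluorescence, and coding limits observer bias. So I'd believe that the fluorescent material matches between regions. What I need to work out is whether that material includes the cores.

Suppose a plaque is 50 micrometres across with a 20 micrometre core. The core occupies 16 percent of a central section, and less or none of an off-centre one. Even with uniform staining, the surroundings dominate the average. If the core is a fifth as bright, it supplies under four percent of the light, and if it falls below the segmentation threshold it supplies nothing. Forty plaques would then give a very precise measurement of the periphery.

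Is a dim core plausible? Sectioning exposes the interior, so diffusion distance alone shouldn't be much of a barrier. But pFTAA needs accessible binding sites along the fibrils, and tightly packed, fixed amyloid may offer fewer than the looser material around it. A bright plaque could therefore be a bright shell. Your positive tissue shows that the dye works, and adjacent immunostaining shows that a PrP plaque is there, but neither places the emitting pixels inside its core.

My expectation is that the cores are underrepresented, quite possibly weakly stained or dark, and that the match mainly describes the surrounding amyloid. I'm unsure how dark they will be, but fairly confident this analysis cannot establish that they match.

Hold off pooling for any claim about cores. In a subset from each donor and region, outline cores independently of pFTAA on the same section, using transmitted light or a subsequent amyloid counterstain, then extract core and rim intensities and spectra separately. Pool if the cores themselves give adequate, matching signal. If they are dark, report matching peripheral spectra and leave core conformation unresolved.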